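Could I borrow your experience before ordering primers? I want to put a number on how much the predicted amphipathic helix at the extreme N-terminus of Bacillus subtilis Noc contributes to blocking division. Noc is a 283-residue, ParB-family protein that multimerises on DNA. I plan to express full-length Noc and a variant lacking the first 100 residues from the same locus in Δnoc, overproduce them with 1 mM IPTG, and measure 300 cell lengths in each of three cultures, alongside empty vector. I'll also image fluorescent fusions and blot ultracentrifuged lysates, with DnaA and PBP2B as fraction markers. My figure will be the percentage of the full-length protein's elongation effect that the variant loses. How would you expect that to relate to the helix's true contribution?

I'll follow the variant from translation onwards. The helix occupies only about the first ten residues, so deleting 100 removes it along with roughly another third of Noc. That includes much of the ParB-like N-terminal domain, with conserved motifs needed for CTP binding and spreading on DNA. A ten-residue deletion would probably spare that machinery, but this one cuts into it.

What remains might be degraded or aggregate. Even if it is stable, dimerises and binds DNA, it is unlikely to build normal complexes. I could then see nucleoid fluorescence and less protein in the membrane pellet, with DnaA and PBP2B behaving perfectly, and wrongly conclude that only anchoring was lost. At the final measurement, the cells would resemble empty vector whether the helix mattered greatly or not at all.

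So I expect nearly 100% loss, which is only an upper bound on the helix's contribution. It could match the truth if the helix is essential, but this construct cannot establish that. I'd order primers to delete roughly residues 2–10 and to substitute residues on the hydrophobic face, then confirm comparable abundance and DNA association. Rescue with an unrelated amphipathic helix would tie the lost elongation to membrane anchoring.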